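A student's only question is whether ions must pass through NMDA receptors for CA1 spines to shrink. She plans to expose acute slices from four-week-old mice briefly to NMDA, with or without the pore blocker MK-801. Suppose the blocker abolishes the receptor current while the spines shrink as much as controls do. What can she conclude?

Agonist binding both opens the channel and triggers signaling through the GluN2B tail. Current reports only the first of these. That is why Ro 25-6981 can halve current yet spare GluN2B-dependent shrinkage, and why testing the subunit calls for conantokin-G.

Her question, however, concerns ion flow, which is exactly what MK-801 removes. If shrinkage required that flow, abolishing it would prevent shrinkage. With the current gone and the volume loss unchanged, the ordinary inference holds. She should conclude that ion flow through the receptor is dispensable here.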